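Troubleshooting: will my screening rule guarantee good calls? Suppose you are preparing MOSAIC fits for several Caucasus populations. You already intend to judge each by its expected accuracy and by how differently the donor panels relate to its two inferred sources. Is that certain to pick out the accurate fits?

No, but it is the right screen. Your panel contrast is Rst: for each panel, square the gap between its Fst values to the two sources, divide by their mean, and then average across panels. In real human fits it explains only around a tenth of the variation in expected accuracy, while Fst between the sources explains virtually none. Its edge over Fst is unproven for true accuracy, which expected accuracy overstates. Keep your plan, use the two measures to rank fits without a fixed threshold, and inspect the weakest even when their sources are highly divergent.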